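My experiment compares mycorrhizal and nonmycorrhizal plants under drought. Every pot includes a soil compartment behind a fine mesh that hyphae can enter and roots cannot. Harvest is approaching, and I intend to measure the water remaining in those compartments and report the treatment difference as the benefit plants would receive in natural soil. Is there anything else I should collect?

Yes. Sample outside every compartment too, since colonized pots may be drier overall. Above all, measure what mesh does without fungus. Even tightly packed loam can lose hydraulic contact with it on drying, making restored flow look like a benefit.

1. Prepare replicate 5 cm fungus-free cores at pot bulk density, half with horizontal mesh at mid-height.
2. Saturate them, then allow surface evaporation. Weigh twice daily and log tensiometers 1.25 cm either side of mid-height.
3. Plot lower against upper potential for each core type, comparing at similar flux. If the curves coincide throughout your pots' moisture range, no correction is needed.
4. Otherwise, use a retention curve to enter each pot's outside moisture as the upper potential, and turn both lower potentials into predicted inside moisture. Mark any extrapolation.
5. Check that controls follow the mesh prediction, within uncertainty. If colonized compartments follow the mesh-free one, you have detected nothing beyond ordinary soil flow.

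This approach rests on very few soils and one fungus. Mesh can also conceal benefits from changed soil structure, so your raw difference is not a strict ceiling.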